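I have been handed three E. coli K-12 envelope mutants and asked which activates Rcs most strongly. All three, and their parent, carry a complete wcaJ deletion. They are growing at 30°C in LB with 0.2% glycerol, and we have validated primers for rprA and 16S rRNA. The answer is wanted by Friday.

Most people would spin the cultures down, extract RNA from the pellets and run RT-qPCR. Is there any reason for me to do otherwise?

That harvest can go wrong in colanic acid producers, particularly in this medium and at this temperature. Cells wearing anchored capsule may remain suspended and get poured away. Their colonies can also look less slimy than those of weaker expressers that shed polymer, which makes plates a poor guide to rank.

Both problems require colanic acid, though, and every strain here lacks WcaJ, the enzyme that starts its synthesis. However active Rcs becomes, there will be none to anchor or shed. Transcription of *rprA* can still report the signal.

I will therefore pellet normally, taking replicate cultures in exponential and stationary phase. I will normalize *rprA* to 16S rRNA, express each mutant relative to the parent, and rank them within each phase. Fucose assays and a special harvest would add nothing, so I can start the extractions today.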